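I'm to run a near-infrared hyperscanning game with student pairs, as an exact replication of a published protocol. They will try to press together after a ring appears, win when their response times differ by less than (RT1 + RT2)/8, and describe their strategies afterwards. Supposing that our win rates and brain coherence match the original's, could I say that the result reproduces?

This score has a second input, which could make some pairs look abler than they are. It recalls protein chains on ribosomes that seem more extended just because their labelling ceiling is higher, possibly from less shielding. Here, similar quick reactions can earn wins without coordination. Labs' results are mixed, so any claim about anticipation would need that checked.

But my claim is only that the same procedure gives the same outcome, and any racing it invites belongs to that procedure. Narrowing the fast margins and warning players against speed would create a different experiment. So yes, a match would count as replication. I'll keep the original rule and wording, and report the strategies as planned, including how often pairs raced.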